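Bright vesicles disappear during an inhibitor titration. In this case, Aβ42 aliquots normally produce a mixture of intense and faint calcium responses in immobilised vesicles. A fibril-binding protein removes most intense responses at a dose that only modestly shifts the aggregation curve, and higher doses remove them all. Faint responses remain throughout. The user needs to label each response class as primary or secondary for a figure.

The likely cause is neutralisation of oligomers after they form, because activity has fallen further than the kinetic change explains. Ranking the classes by inhibitor sensitivity can reverse the labels. A primary product may be silenced entirely while a secondary product is merely reduced.

To check, incubate the protein with an already aggregated sample containing both classes, and count each against a buffer-treated portion. A selective drop reveals an effect on existing species, without proving binding or disassembly.

To obtain the labels, gather three further kinds of evidence. First, follow each class from early lag to plateau at several peptide concentrations. Primary products can accumulate well ahead of fibril mass, whereas secondary products climb with it. Next, remove most of the lag with roughly 2% seeds, which should favour the secondary class. Finally, apply a secondary-nucleation inhibitor of unrelated chemistry and sample each reaction at its own half-time. The primary class should largely survive.

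If these results conflict or are unavailable, the legend should say that intense responses were abolished and their source is undetermined.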